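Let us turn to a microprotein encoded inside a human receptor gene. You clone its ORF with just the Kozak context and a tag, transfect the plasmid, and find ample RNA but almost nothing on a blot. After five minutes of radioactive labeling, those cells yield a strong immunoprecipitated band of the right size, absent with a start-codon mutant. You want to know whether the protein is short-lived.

When would we distrust that explanation? We would hesitate if ribosomes might simply be missing the start, as can happen when an internal ORF loses its native leader. Even successful translation in an extract would not reassure us, since extracts can favor a construct that fails in cells.

But this strong pulse signal came from the plasmid-transfected cells themselves. They are using the start and making the protein readily. So run an ordinary chase with unlabeled amino acids, sample both cells and medium to exclude secretion, and fit the decay to estimate the half-life.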